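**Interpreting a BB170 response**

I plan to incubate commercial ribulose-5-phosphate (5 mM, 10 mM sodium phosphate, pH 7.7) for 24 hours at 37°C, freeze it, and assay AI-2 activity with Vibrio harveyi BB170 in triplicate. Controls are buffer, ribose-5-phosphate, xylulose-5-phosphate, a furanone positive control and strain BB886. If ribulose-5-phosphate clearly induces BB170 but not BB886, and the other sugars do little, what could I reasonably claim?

There is a sound chemical route to that result. Ribulose-5-phosphate can enolize and eliminate phosphate to give 4,5-dihydroxy-2,3-pentanedione (DPD), the precursor that cyclizes and binds borate to form the AI-2 recognized by LuxP. A day at 37°C and pH 7.7 suits that chemistry, and only a tiny yield from 5 mM is needed. BB170 responds through the AI-2 pathway, whereas BB886 lacks that sensor, so your pattern argues against a general boost to growth or luminescence.

Could an impurity in the purchased material be responsible? The reporter is sensitive enough that roughly 0.01 to 0.1% of a potent agonist could register, and the other sugars don't control for that particular bottle. However, it would have to be a selective AI-2 agonist largely absent from two closely related preparations. The likeliest candidate is DPD formed by breakdown of ribulose-5-phosphate during manufacture or storage, which changes when the activity arose but leaves its source the same. An unrelated agonist is much less likely. A freshly dissolved sample frozen at time zero would show how much your incubation added, bearing in mind that some conversion can occur during the assay.

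The other limit is molecular identity. Related breakdown products, including 4-hydroxy-5-methyl-3(2H)-furanone, can also induce BB170, although much less potently. Matching your furanone control therefore wouldn't identify the active compound.

You could reasonably claim that ribulose-5-phosphate incubated under mild conditions without added enzymes yields AI-2-like activity, much more readily than the other two sugar phosphates, consistent with spontaneous, LuxS-independent formation of DPD. Naming DPD definitively would take chemical confirmation, such as quinoxaline derivatization and LC-MS, and the experiment would not establish that this route produces meaningful amounts in cells.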